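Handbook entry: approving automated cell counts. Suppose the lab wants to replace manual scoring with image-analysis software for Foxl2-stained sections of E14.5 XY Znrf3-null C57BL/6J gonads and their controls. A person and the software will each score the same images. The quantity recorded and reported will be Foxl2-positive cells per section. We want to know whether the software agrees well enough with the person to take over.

Expanded supporting-like cells express Foxl2 in this mutant, which matters when positive cells are interpreted as granulosa cells. Here the reported quantity is simply Foxl2-positive cells, so the ordinary count is correct.

1. Set an acceptable disagreement beforehand, so that the results cannot sway it.
2. Score every Foxl2-positive nucleus by both methods, because each belongs in this total whatever its cell type.
3. Compare the paired counts across genotypes, because errors may vary with cell density.
4. Adopt the software if it meets your limit. Otherwise, adjust it and retest on fresh images.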